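Anything that discharges into a limited medium gradually alters its own working conditions. Arabidopsis roots with activated proton pumps turn ordinary agar acidic enough to cut short the growth of their hairs. On strongly buffered plates, their hairs outgrow those of normal plants. A ranking obtained in one medium may thus fail in another that copes differently with the output.

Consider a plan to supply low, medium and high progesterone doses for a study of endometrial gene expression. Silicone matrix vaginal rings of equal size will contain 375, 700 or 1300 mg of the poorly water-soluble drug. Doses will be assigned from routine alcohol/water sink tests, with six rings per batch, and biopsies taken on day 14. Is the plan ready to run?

The doses are ranked where output is diluted away, but used where it can accumulate and restrain release. The sink bath resembles the buffered plate, and the scant vaginal fluid the ordinary one. The higher doses would be overstated, and responsive genes might be classed as insensitive to dose.

The plan needs calibration first. For rings, the ranking flattens rather than reverses: above a threshold loading, delivery barely changes, apparently because the fluid saturates despite uptake by tissue. Add aqueous tests, and regard overlapping curves as a warning. Measure the drug remaining after pilot wear at every loading, and derive a separate slowing factor that brings each sink curve into agreement. Assign doses from those corrected curves, choosing lower loadings if they coincide.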